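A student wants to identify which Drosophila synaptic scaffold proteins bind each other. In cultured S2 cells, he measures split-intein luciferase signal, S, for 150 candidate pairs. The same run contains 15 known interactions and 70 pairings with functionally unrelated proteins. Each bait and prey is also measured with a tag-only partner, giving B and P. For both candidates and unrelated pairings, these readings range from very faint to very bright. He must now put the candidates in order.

**1. Why might sorting by S/(B × P) be hardly better than sorting by S?**

Raw signal favors abundant proteins, but division can simply reverse the bias. When background increases less than proportionally with B × P, the denominator removes too much from abundant pairs and flatters faint non-binders.

**2. What should he calculate?**

He should treat the 70 unrelated pairings as negatives and fit log S = α + β·log(B × P) to them alone. Many scaffolds may truly interact, so including candidates could absorb real signal. He then orders candidates by their height above the line, log S − α − β·log(B × P). Zero represents expected background, and the negatives' 95th percentile is a reasonable threshold.

**3. How can he tell whether this worked in fly cells?**

The approach has not been widely validated, so he should refit with some negatives withheld and plot their scores against log(B × P), looking for a narrow, flat band. The fitted negatives cannot demonstrate a lack of tilt, because regression forces their slope to zero.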